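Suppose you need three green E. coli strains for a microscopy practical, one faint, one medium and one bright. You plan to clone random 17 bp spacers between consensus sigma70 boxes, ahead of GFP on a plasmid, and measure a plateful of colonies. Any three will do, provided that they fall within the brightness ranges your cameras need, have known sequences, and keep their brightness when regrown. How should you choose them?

You should pick colonies and measure them in the ordinary way. Let me explain why, because this design may remind you of a problem.

When you clone consensus promoters with random 17 bp spacers, the colonies can represent the design very poorly. With mVenus on a p15A plasmid, most clones carry the extended −10 motif, whether they are bright or dim. That matters when you want to infer something about all possible spacers, such as which motifs make a promoter strong or how strong one can get. For those questions you would compare yield and composition with promoterless and suboptimal-spacer libraries.

Now look at what the practical requires. You need three strains that work. You will measure each of them directly, and you will draw no conclusion about variants you never recovered. Even if much of the pool disappeared during cloning, for whatever reason, the clone in your tube is as bright as you measure it to be. Control libraries would not change your choice.

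So transform, plate, and pick colonies across the visible range of brightness. Grow them in the medium the class will use, with a nonfluorescent strain for background. Measure fluorescence, correct for background and cell density, and shortlist a few candidates in each range. Streak those to single colonies and sequence the promoter and reporter, so that you know each is one clean construct. Then regrow them as you would for the class and look at them with the actual cameras. Discard any that drift or give a mixture of bright and dark cells, as you would with any expression strain.

You may notice that your finalists share a motif. That doesn't show that it strengthens the promoter, and it is no reason to reject them. Choose the three stable clones that best fit your ranges, label them with their measured brightness, and freeze them.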